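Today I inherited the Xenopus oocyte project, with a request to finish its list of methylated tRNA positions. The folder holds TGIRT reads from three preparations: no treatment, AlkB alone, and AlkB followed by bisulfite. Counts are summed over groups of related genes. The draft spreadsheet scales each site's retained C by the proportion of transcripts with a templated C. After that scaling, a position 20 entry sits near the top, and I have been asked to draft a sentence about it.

That scaling assumes the other transcripts can only dilute the signal. Could they be supplying it? If they encode U20, yes. That uridine may be acp3U, which AlkB leaves intact and TGIRT often copies so that it appears as C.

So I should expect retention of about f·m + (1−f)·e, with f the C-encoding share, m its resistance to conversion, and e the U-to-C miscall rate. Suppose f and e were both 0.5. With no methylation I would see 25%, and the spreadsheet would promote it to 50%.

I will look up every expressed gene's base, then get f and e from the AlkB-only preparation. I must assign reads using other positions, or miscalled uridines will pass as the C variant. I cannot borrow e, since it varies with enzyme and conditions.

The entry stays only if independently assigned C20 reads resist bisulfite or the pooled value is well above (1−f)·e. Failing that, my sentence will say "probable misreading of a modified uridine". I won't retreat to "modified cytosine", and acp3U remains an inference without something like mass spectrometry.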